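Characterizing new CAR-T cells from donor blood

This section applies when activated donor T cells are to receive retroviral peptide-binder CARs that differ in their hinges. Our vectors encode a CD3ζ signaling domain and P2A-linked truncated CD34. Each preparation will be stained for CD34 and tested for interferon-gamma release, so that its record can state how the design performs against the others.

1. Record CD34 as transduction only. One CD8-hinge CAR is poorly expressed in this format despite good staining, so matching on CD34 would wrongly implicate its hinge.
2. Blot each exact construct for CD3ζ, because a working relative cannot vouch for it. Use equal protein, similar CD34-positive fractions and an untransduced lane.
3. Compare the bands above native CD3ζ, since these are the CARs.
4. If they are comparable, normalize on CD34. If one is absent or much fainter, compare all the designs without the cassette, which keeps the format constant.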